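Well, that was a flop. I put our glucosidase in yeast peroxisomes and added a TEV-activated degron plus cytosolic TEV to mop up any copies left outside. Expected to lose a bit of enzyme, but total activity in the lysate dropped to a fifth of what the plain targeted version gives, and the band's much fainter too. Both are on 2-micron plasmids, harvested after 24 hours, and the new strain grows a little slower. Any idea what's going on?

Most likely the degron is beating import. Every enzyme molecule starts in the cytosol, so TEV can condemn copies that would have reached the peroxisome. High expression from a 2-micron plasmid makes that worse by saturating import. In fact, much of your original activity may have been cytosolic, and that fifth could be what was getting in all along.

Alternatively, the fusion may be unstable or poorly targeted even uncut, or the added burden may be selecting for lower plasmid copy number, which would fit the slower growth.

First, test the degron construct with inactive TEV or an empty vector. If activity stays low, check that the PTS1 is still at the extreme C terminus, change the linker or degron position, and integrate the cassette to fix copy number. If it recovers, compare protease-protected enzyme in organelle pellets from your two original strains, normalised to a matrix marker and with a Triton control. Similar amounts mean the cleanup worked, while less in the degron strain means you're destroying enzyme awaiting import.

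For the next attempt, I'd integrate the enzyme under a moderate promoter, use an enhanced PTS1 and make TEV inducible, for example with estradiol. Let the enzyme accumulate, ideally switch off its synthesis, then induce TEV for a few hours. If you need continuous cleanup, try a much weaker TEV promoter.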